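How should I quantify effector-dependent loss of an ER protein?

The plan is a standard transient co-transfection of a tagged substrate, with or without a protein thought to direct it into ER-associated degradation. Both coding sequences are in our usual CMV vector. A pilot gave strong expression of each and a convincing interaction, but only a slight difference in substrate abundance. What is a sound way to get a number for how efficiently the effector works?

The detail that stands out is CMV on the substrate. An effector only delivers its target, and the cell must provide the remaining machinery for ubiquitination and removal from the ER. Very high substrate production can leave most of the target intact despite good binding, probably because that machinery is full. Repeating the pilot or raising the effector could then give you a reproducible underestimate.

First, give the substrate a gentler promoter. SFFV U3 is a reasonable choice in HeLa, but strength depends on the line, so measure expression in yours. CMV is fine for the effector. Using less CMV substrate plasmid sometimes helps, although the cells that take it up may still make too much.

Second, establish the substrate dose while leaving the effector dose alone. A suggested starting range is 50 to 500 ng per well in six-well format, at constant total DNA.

Third, calculate the surviving fraction at every dose as (S+/S−)/(C+/C−). S is the substrate signal, C is an unrelated protein with an identical tag and vector, and the signs indicate presence or absence of effector. If this fraction shrinks as expression decreases, degradation was being obscured. Use the lowest reliably quantifiable dose on the plateau.

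Fourth, optimize the effector, remembering that a very high ratio to substrate can eliminate proteins it would ordinarily spare.

Finally, demonstrate turnover with a chase, and run a known sensitive target before interpreting any negative result. Your CMV substrate remains useful for pull-downs, but an interaction there does not prove destruction.

This advice has a narrow basis, namely qualitative observations on one effector and substrate family in HeLa, without direct measurement of saturation. Some systems handle CMV-driven substrates well. If reducing expression per cell leaves your surviving fraction unchanged, you can keep your original design.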